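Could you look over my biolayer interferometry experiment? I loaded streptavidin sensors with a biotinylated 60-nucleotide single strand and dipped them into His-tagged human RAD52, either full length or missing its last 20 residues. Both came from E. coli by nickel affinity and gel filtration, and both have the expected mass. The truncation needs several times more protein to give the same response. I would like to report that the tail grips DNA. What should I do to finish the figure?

Most people would add replicates and a circular dichroism spectrum. However, that spectrum, like SDS-PAGE and intact mass, cannot tell open RAD52 rings from closed ones, and your sizing column may leave them mixed. Trimming the tail can enrich closed rings, which can have about a tenth of the ssDNA affinity and gain nothing from RPA. That alone could explain your sensorgrams.

Here is my plan.

1. Find out what each stock contains. Labs disagree here, and you may have only closed rings. Use Resource S with 25 mM HEPES pH 7.0, reductant and a gradient from 0.2 to 0.6 M NaCl.
2. Assign the peaks with electron microscopy class averages. Expect open rings first, although your tag and truncation can move both peaks.
3. If both appear, hold the salt at the first peak for five column volumes, resume, and gel-filter the pools separately.
4. Repeat the titrations with equal concentrations of open rings, taking ten subunits per ring.

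If the curves converge, the tail probably governs ring opening. If they still differ, test tail binding directly before claiming a DNA contact.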